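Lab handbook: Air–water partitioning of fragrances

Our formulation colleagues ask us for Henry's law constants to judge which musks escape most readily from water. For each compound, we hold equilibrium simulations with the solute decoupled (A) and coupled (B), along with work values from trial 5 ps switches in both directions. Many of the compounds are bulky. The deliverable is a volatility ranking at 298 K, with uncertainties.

1. Secure the hydration free energies first, because a 6 kJ/mol error shifts partitioning about tenfold. Linear switching expels water late from bulky solutes, and the resulting dissipation can distort the ranking.
2. Calculate the mean μ and standard deviation σ of ΔU = U_B−U_A in both states, using the switching energy definitions. These calibrate each compound's path.
3. Keep soft cores to prevent singularities, and apply enveloping distribution sampling: U = U_A − (kT/s) ln[1−λ + λexp(−s(ΔU−E)/kT)].
4. Set E = (1−λ)μ_A + λμ_B and initially s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This is the decisive step. Negative s increases coupling whenever water keeps ΔU above the moving target, so space clears earlier.
5. Ramp λ linearly both ways, counting the offset's change as work. Check that (⟨W_forward⟩ + ⟨W_backward⟩)/2 falls below its linear-coupling value. Lengthen switches if forward and negated backward work barely overlap, since estimation depends on overlap.
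6. Add μ_B to the Bennett acceptance ratio result to obtain ΔG, because the endpoint was shifted.
7. Rank by the gas-to-water concentration ratio, exp(ΔG/RT). Bootstrap the work values to reveal unresolved pairs.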